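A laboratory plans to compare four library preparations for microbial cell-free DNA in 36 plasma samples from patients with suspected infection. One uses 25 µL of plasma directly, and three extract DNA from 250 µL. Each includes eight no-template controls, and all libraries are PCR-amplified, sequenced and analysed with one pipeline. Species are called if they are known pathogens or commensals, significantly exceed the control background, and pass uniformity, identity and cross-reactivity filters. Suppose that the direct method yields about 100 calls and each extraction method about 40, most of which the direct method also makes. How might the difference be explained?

Microbial cell-free DNA is scarce and mostly very short, and extraction tends to lose the shortest fragments. Preparing libraries directly from plasma avoids that loss. Could the extra calls be contaminants instead? They would have to be abundant in the direct plasma libraries yet scarce in that method's own eight controls, which share its reagents and handling. Anything introduced at blood collection is common to all four methods. Contamination is therefore unlikely to explain a gap of 60 calls. The likeliest explanation is that the direct method recovers enough additional short microbial DNA to outweigh its tenfold smaller input, finding most of the same species and lifting scarcer ones above the calling threshold.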